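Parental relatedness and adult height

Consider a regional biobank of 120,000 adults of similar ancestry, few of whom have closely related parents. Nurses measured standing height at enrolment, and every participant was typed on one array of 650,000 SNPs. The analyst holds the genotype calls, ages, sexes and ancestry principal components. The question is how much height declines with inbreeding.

The choice of inbreeding coefficient largely determines the answer. Frequency-based coefficients such as F_UNI follow common alleles, but the responsible recessive alleles seem mainly to be rare. Long runs of homozygosity capture these because both copies descend from one ancestor. Homozygosity elsewhere mostly dilutes the signal:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

Thus, if F_UNI has double the variance, about half the effect disappears, whatever the sample size. Outbred cohorts suffer most. Proceed as follows.

1. Keep called autosomal SNPs with minor allele frequency of at least 5%, and drop SNPs and people with over 3% missingness. Neither impute nor prune.
2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
3. Obtain F_ROH by dividing each person's total kilobases in runs by 3,000,000.
4. Regress height on F_ROH, age, sex and at least ten principal components. The slope is the effect per unit inbreeding.

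Laboratories disagree about how widely this advantage holds. Test it by adding F_UNI to the regression, where it should contribute little.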